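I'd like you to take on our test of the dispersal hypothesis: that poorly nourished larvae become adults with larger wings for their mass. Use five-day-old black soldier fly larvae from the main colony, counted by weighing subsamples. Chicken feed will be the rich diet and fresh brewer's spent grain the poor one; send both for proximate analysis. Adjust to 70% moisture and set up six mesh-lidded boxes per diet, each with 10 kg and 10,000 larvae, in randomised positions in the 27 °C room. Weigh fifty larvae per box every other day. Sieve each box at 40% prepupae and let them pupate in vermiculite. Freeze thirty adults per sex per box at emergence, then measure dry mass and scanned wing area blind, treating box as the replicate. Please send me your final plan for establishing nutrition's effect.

The comparison depends on the two diets differing in nourishment while giving larvae otherwise similar surroundings. Spent grain can contain as much protein as chicken feed, but it is fibrous and low in available starch, so it remains a plausible poor diet. Your proximate analyses and growth curves will show whether it is. Fresh grain will probably need pressing to reach 70% moisture, which your adjustment covers. Counting by weight should introduce little bias because all larvae come from one stock.

Harvesting at 40% prepupae could favour fast developers, but it applies the same developmental threshold to both diets. That is reasonable, provided we understand the result as describing those adults. Freezing at emergence and measuring dry mass also avoids differences in water content and later use of reserves.

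Temperature is harder to dismiss. A room setting describes what insects experience when their cultures are small enough to shed heat. Ten thousand larvae in 10 kg of fermenting feed can run far above air temperature, by roughly 5 to 15 °C. Starchy feed and loose, husky grain will probably produce and lose heat differently. Cooler development commonly gives flies larger wings for their mass, so cooler grain boxes could produce exactly your predicted result without any nutritional effect. Randomising positions cannot remove heat generated inside each box, and recording it alone would not separate two causes that vary together.

I am fairly confident that this could confound the test, though its size is uncertain. My final plan keeps your design with two changes. I will spread the same ration and larvae in shallow, wide boxes, using a short pilot to set cooling that holds both substrates within about 1 °C of each other. I will also log temperature among the feeding larvae in every box throughout, adjusting cooling as needed. If the wing difference persists at matched temperatures, and growth confirms that the grain is poorer, nutrition becomes the likely explanation.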